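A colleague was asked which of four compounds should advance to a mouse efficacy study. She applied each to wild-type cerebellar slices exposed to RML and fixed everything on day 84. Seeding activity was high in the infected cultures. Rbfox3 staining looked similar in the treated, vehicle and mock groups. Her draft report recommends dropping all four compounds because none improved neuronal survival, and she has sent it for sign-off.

Dropping these compounds would mistake an uninformative assay for four failures. The infected vehicle slices still match the mocks, so there was no measurable injury to prevent. High seeding activity does not change that. Wild-type slices can track the live animal's disease, with prions plateauing around eleven weeks and neuronal loss emerging roughly nine weeks afterward.

The report should call all four results inconclusive and defer the selection. She should repeat the experiment with harvests every 28 days, placing most slices at days 140 and 168 and naming day 168 as primary. Sound cultures can live that long. She will need a reserve batch and 72 mL of dosed medium per insert, plus overage, for three weekly 1 mL changes.

She should then measure granule-layer Rbfox3 and Syn1 area, averaging three confocal fields per slice. Only once infected vehicle slices fall below age-matched mocks can she rank compounds by the loss they prevent. That check also tests the proposed dates, which have only limited support.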